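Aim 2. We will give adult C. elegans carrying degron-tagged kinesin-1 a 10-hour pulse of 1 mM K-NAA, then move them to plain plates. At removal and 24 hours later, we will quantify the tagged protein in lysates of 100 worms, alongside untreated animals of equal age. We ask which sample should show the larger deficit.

Review. Treating the end of exposure as the low point is risky when a measurement lies several steps beyond the target. A function can carry on after its protein has gone, possibly on material already delivered, and fail while the protein is still scarce. Adult swimming does this after such a pulse.

That delay needs something between the protein and the measurement, however, and this aim measures the protein itself. It falls within about three hours, so it will already be depleted at removal. Expect the larger deficit then, and a partial return a day later. Run the two time points as proposed, and express each as a fraction of its untreated control.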